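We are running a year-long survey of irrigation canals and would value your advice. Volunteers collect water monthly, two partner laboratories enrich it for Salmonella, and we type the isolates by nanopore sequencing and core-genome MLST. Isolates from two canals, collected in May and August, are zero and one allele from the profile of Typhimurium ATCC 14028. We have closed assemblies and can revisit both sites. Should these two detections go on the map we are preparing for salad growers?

Most people would first resequence the isolates with short reads, then discard them as control carryover if the match held. Finer resolution will not answer this. The 14028 lineage is present in rivers, crops, livestock and patients, and those isolates can be indistinguishable from stocks by either alleles or core SNPs. A contaminant introduced during enrichment would also give the same sequence again.

Work with three candidate explanations: the cultures were contaminated or mislabelled, the bacteria came directly from a laboratory or someone infected in one, or they were circulating in the catchment.

Start with handling histories, which may change the picture most. Get the control strains and dates of use from both partners and your own facility. Carryover becomes plausible if someone was pipetting 14028 alongside your enrichments, and unlikely if none of the sites keeps it.

Next, use your closed assemblies. Exclude the nanopore control DNA and any foreign contigs, and align the rest against the reference and other cluster members. Engineered markers or transposons signal laboratory origin, whereas recently acquired natural plasmids or prophages shift the balance towards the field. Expect to see neither, and draw no conclusion from that.

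Then examine the dates, locations and sample types of matching database entries, contacting submitters about any you rely on. Finds by unconnected laboratories that do not use the strain are good evidence of circulation.

Ask about livestock, manure and food waste upstream, and about biological waste transport nearby. Ask whether volunteers or their households do laboratory work or practical classes. A lack of such links is no argument for contamination.

Finally, resample both canals through an independent laboratory without this strain, and reculture any retained water. A repeat recovery is persuasive, but a negative is weaker because canal water changes.

Map both detections provisionally, noting that the lineage occurs in laboratories and in real infections and that the source is unresolved. Their shared profile alone does not show that the canals share a source.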